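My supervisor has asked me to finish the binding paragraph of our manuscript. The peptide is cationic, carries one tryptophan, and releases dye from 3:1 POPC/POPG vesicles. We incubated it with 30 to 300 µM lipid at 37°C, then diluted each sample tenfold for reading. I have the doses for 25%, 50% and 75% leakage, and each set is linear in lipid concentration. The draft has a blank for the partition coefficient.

I could fill the blank from an equi-activity fit, but I would have to label the value apparent. Dye escape involves more than binding, and good lines can yield a coefficient severalfold higher than tryptophan emission does. That is not established for every peptide, so I will compare the two for ours.

I need dye-free samples at the concentrations before the tenfold dilution, with our usual buffer, temperature and timing. I will take stirred emission spectra with 280 nm excitation and remove the vesicle background. Peptide alone, at known concentration C, supplies a log-normal band of amplitude A₀. Holding its position and width constant, I can fit each mixture for its free amplitude A alongside a second, adjustable band, which should lie further to the blue.

Then free peptide is F = CA/A₀. Total peptide P and lipid L give x = (P − F)/L bound per lipid, and K = x(55.3 M)/F.

The blank may have to become a table. K need not be constant, or even change in one direction, as either concentration increases, so I will report it by condition.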